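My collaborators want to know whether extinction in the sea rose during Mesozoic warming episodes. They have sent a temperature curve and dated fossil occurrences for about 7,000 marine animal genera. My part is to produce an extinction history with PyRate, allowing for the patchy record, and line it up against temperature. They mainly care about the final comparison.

Any link with warming depends on extinction times, and those depend on preservation: the poorer the record, the longer a genus may have outlived its last fossil. So preservation has to be right first.

Seven thousand genera call for Gibbs sampling, and adding Gamma lineage heterogeneity (-mG) risks false convergence, where calm-looking replicates hold very different preservation rates. With no established direction to that error, I couldn't even call my comparison conservative. I'm omitting -mG, which should bring Gibbs into near-exact agreement with Metropolis-Hastings. One small clade run both ways will check this.

Including Permian and Paleogene finds, I'll generate ten sets of collection-level ages, select a model through -PPmodeltest, and specify -pP 1.5 0. Each needs at least 10 million iterations, 10% burn-in and effective sample sizes over 200. Temperature waits until their preservation rates agree across bins.

For finer extinction timing, mean times from -ginput go into LiteRate (200 million iterations initially), with converged replicates pooled after burn-in. I'll warn my collaborators that lineage differences in preservation remain unmodelled, and probe those using Metropolis-Hastings with -mG on subsets.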